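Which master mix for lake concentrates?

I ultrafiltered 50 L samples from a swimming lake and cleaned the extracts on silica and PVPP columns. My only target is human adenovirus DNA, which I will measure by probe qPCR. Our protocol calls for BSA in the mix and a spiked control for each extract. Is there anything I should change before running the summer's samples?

**Best answer:** Most people would start with BSA, and here that is right. With RNA viruses, humic material surviving cleanup can cause delays that BSA barely relieves. Adding T4 gene 32 protein at 25 ng/µL may then help, probably by assisting reverse transcription. Your target is DNA, so you have no such step to rescue.

Keep non-acetylated BSA at 400 ng/µL. Additive results vary between labs, so check your adenovirus spikes against clean water, and dilute or repurify any extract running more than about two cycles late.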